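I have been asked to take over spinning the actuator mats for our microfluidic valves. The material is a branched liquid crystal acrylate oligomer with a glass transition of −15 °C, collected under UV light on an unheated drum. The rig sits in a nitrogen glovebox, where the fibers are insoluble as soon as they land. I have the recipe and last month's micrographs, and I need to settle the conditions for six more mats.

My first question is what holds these fibers in shape. They will never turn glassy at room temperature, so it has to be crosslinking.

That becomes a problem when such oligomers cure in air. Oxygen inhibits the reaction, and the fibers lie on the drum merging and losing alignment while they wait to gel. In that case I would start with the surface near 50 °C, below the uncured clearing point, because faster curing can apparently outweigh faster flow. I would also run an unheated control, since the evidence for heating is slim.

Our fibers, however, cure under nitrogen and are already a network when they land. There is no wait on the drum for heat to shorten, so I have no reason to add an infrared lamp.

I will keep the drum unheated and follow the existing recipe. As usual, I will log the oxygen reading and lamp output, wash a piece of each mat in dichloromethane, and check shape by electron microscopy and alignment between crossed polarizers.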